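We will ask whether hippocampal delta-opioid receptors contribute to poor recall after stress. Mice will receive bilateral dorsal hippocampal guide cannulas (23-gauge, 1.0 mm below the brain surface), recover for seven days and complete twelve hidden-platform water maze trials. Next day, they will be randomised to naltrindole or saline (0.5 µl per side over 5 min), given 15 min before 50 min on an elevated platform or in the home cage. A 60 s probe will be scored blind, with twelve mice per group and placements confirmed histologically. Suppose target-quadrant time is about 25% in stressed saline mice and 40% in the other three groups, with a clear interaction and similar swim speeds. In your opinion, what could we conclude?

A target-quadrant time of 25% is chance, while 40% indicates a real spatial preference. Stress therefore abolished measurable recall in saline mice but not in those given naltrindole. Because treatment was randomised after training, differences in acquisition are an unlikely explanation, and similar swim speeds argue against motor impairment.

One concern is that surgery and cannulas damaged the cortex or hippocampus enough to compromise learning. Guides ending 1.0 mm below the surface will injure some cortex, but should stop at about the upper boundary of the hippocampus. More importantly, all groups carry the same implants, and the unstressed saline mice still reach 40%. Damage would have to fall selectively on the stressed saline group to create this pattern, which randomisation makes unlikely and histology can check.

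A second concern is whether naltrindole acted only on the intended target. It strongly prefers delta receptors, although high local concentrations can block other opioid receptors, and some infusate may travel up the cannula track. A slow 0.5 µl infusion with confirmed placement should act mainly in the dorsal hippocampus. At a conventional selective dose, this limits the precision of the claim without overturning it. General memory enhancement is also unlikely, since the drug does nothing in unstressed mice.

The results would support the conclusion that dorsal hippocampal delta-opioid receptor activity contributes to the impairment of spatial memory retrieval by acute stress. Blockade prevents the deficit without detectably altering normal recall. Since the drug precedes both stress and the probe, the experiment does not establish whether the receptors act during stress, during retrieval or both, nor does it identify the endogenous peptide or cell type involved.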